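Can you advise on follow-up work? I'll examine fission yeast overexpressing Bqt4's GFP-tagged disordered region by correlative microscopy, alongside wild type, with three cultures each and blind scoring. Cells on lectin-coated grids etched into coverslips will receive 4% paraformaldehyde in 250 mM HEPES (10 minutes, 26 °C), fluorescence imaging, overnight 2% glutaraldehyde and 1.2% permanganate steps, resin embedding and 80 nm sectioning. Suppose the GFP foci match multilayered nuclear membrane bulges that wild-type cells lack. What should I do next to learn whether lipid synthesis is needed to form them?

Bulges that match the GFP foci and are absent from identically processed wild type give you a sound phenotype to follow. The layers could come from new lipid or from rearranged existing membrane, so you need to block synthesis while they are forming. A block could also lower protein expression or stop growth, and GFP foci might form without extra membrane, so electron microscopy should remain your readout.

Use an inducible construct and establish when the bulges first appear. Just before then, split each of three cultures between vehicle and the fatty acid synthase inhibitor cerulenin, starting at roughly 10 µM and titrating to preserve viability. Include cerulenin plus palmitate and oleate as a rescue, and a hydroxyurea arrest to control for halted division. Score bulge frequency and layer number blind, comparing cells with similar total GFP.

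If cerulenin suppresses the bulges, fatty acids restore them and arrest alone leaves them intact, their formation needs a supply of newly made lipid. Your next experiment is this timed cerulenin block with rescue.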